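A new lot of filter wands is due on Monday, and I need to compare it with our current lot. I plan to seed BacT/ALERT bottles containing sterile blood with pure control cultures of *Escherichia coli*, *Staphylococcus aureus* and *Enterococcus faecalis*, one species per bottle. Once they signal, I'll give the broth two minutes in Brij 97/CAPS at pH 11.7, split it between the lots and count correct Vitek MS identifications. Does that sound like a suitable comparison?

Run the comparison as you have planned it. This preparation does miss *Cutibacterium acnes*, and often *Neisseria meningitidis* in seeded bottles. Results for those species differ between labs, so people identifying unknown cultures should check them locally and subculture alongside. Your bottles, however, will contain only three known species, all of which identify well in exactly this workflow. Whatever causes the other failures has no bearing on your counts. Read both lots directly, and release the new wands if they meet your usual acceptance criteria.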